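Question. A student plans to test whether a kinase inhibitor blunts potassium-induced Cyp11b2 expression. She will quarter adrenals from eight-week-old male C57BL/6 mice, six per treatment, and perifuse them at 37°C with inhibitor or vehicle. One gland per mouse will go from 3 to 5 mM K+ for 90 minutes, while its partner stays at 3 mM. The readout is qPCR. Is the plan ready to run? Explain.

Model answer. The experiment measures the loss of a response, and assumes that the response exists in isolated tissue from one kind of donor. Such an assumption can fail even when the physiology is well established, because an excised organ need not behave as it does in the body, nor alike in all donors. If the controls do not respond, effective and useless inhibitors can give the same result.

Here the donors are all male. Both sexes raise aldosterone on a high-potassium diet, so nothing in the intact mouse warns of trouble. Yet under this stimulus, male fragments stay at about 1.0-fold. The evidence is limited and the reason unknown, but the student should expect two flat groups, and might discard a good inhibitor.

She should use females, whose fragments roughly double Cyp11b2 mRNA under the same conditions. The working protocol also feeds a diet below 0.02% potassium overnight, which she should adopt, although its necessity is untested. She should first run a vehicle-only pilot, looking for a shift of about one cycle between paired glands after reference normalization. Once that appears, she can compare inhibitor with vehicle in females, adding a group given 10 nM tacrolimus, which should abolish induction.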